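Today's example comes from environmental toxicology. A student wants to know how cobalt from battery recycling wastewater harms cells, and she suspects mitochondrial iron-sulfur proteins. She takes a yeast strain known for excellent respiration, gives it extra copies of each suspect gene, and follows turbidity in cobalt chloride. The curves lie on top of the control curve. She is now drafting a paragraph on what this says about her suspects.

A turbidity curve comes from cells dividing as fast as their most limiting process allows. A plasmid steepens it only by easing that limit. If her strain has mitochondrial capacity in reserve, cobalt could damage a protein while extra copies change nothing. So she cannot yet clear any suspect.

Copper gives us the clue. Extra ferredoxin protects BY4741, a strain with a mild defect in respiratory regulation through Hap1. Supply working HAP1, or use W303, and you lose that protection.

Does cobalt behave that way? We cannot assume so from one protein and one metal, and the reserve explanation is unproven. She should put her best candidate and an empty vector into both strains, adjust cobalt to slow each control without stopping it, and compare ln(2)/doubling time across three independent runs, including untreated cultures. She should keep antioxidant defenses intact, since stripping them can turn a helpful protein into a harmful one.

In her original strain, she can partially disable the candidate and look for sensitivity at a barely inhibitory dose. Then she must demonstrate damage to the protein itself.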